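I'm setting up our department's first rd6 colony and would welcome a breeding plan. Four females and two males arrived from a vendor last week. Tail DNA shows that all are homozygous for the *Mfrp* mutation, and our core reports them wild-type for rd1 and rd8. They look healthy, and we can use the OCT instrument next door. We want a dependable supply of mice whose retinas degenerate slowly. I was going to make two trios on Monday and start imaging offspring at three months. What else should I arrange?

Before Monday, test all six for *Pde6b* rd10. It can be present in vendor rd6 stock, and your core's rd1 result says nothing about it, because that assay targets exon 7 while rd10 sits in exon 13. Two carriers give, on average, one homozygote in four pups. At four weeks those pups may have only about a quarter of normal outer retinal thickness, against roughly three-quarters for rd6 alone.

1. Amplify *Pde6b* exon 13 from each tail sample and Sanger sequence it across c.1678C>T (p.R560C).
2. Inspect the coding-strand trace. A single C peak means wild-type, overlapping C and T peaks mean a carrier, and a single T peak means a homozygote.
3. Build your trios only from rd6 homozygotes that are clear of rd1, rd8 and rd10. Replace any carrier, or mate it to a noncarrier and keep the rd6 homozygous offspring that test clean.
4. Freeze founder DNA, and run all four tests on every future import.
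5. Move your first OCT sessions to four and six weeks. The outer nuclear layer should still be visible at six. If some pups have lost it or have detached retinas, suspect a second mutation. Keep checking later generations, since a recessive allele stays hidden until two carriers mate.
6. If severe cases remain unexplained, sequence whole genomes of affected and unaffected relatives at about 30-fold coverage, because guessing the gene from appearance can mislead. For an affected-by-unaffected mating with mixed offspring, filter both ways: affected homozygous with unaffected heterozygous, and affected heterozygous with unaffected wild-type. Examine coding variants first and confirm them in more animals.

This contamination is documented in only one colony, and nobody can say from that how widespread it is or whether it began at the supplier. One extra amplicon per mouse will settle it for yours.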